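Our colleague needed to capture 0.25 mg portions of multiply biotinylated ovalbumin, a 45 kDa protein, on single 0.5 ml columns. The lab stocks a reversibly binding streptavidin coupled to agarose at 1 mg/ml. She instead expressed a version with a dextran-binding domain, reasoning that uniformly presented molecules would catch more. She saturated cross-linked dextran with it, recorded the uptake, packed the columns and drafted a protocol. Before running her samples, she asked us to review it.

Her reasoning is sound for each molecule, but the draft never counts the molecules. Dextran can saturate at roughly a third of the ligand density of coupled agarose, probably because the anchor and linker occupy surface. Orientation improves binding per ligand by only about half, so the agarose can hold twice as much. She should revise the protocol as follows.

First, she should identify the constraint. The fusion saves preparation time because it loads directly from crude extract, but her limit is bed volume.

Second, she should convert uptake to nmol of tetramer per ml of settled resin, using the full mass of the fusion. Until then, reasonable planning values are 15 for the agarose and 5 for the dextran.

Third, she should rank the resins by density times targets bound per tetramer. Two usable sites, at efficiencies of 0.5 for coupling and 0.75 for anchoring, give 1.0 and 1.5 targets. The products are 15 and 7.5 nmol/ml. Multiplying by 45 ÷ 1,000 predicts about 0.68 and 0.34 mg/ml.

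Fourth, she should halve the dextran figure if she decides to run it half saturated so that detached ligand can rebind.

Fifth, she should multiply by 0.5 ml and take 80%. The working loads are about 0.27 mg on agarose and 0.14 mg on saturated dextran. Only the agarose is predicted to take a whole portion.

Finally, she should overload one column of each, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. She should assay the eluate too, since bound protein is not always recovered. This check matters because the planning values have little support beyond heavily biotinylated albumin, and sparser coupling or other beads could reverse the order.

We recommend the stock agarose, subject to that check.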